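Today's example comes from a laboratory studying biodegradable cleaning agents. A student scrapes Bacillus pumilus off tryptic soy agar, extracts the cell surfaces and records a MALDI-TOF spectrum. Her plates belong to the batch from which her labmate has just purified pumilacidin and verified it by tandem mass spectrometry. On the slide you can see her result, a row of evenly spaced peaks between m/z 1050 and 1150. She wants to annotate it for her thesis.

Match those peaks to the calculated pumilacidin masses. That is the main job, and here the obvious reading is the right one.

When would I hesitate? I would hesitate if she expected pumilacidin merely from the species name or a gene cluster. Even the type strain can have the genes and show none, which is why we normally want a proven producer in the run. But remember where her plates came from. The compound was isolated from that same batch, so she is already working with a proven producer. She has also sampled the cell surface, where most pumilacidin stays.

So she proceeds normally. She checks her calibration and excludes anything present in an agar blank. She follows the 14 Da steps from one homologue to the next. She then groups each protonated ion with its sodium and potassium partners, 22 and 38 Da higher, to avoid counting one molecule three times. An ambiguous peak gets fragmented or stays unlabeled. Then she notes the strain and growth conditions and finishes her figure.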